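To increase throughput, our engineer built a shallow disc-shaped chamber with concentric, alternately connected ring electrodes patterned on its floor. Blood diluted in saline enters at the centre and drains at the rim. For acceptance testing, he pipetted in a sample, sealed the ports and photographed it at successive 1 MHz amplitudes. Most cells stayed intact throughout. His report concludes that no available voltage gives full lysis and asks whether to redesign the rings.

The sealed test cannot justify a redesign. These rings behave like straight planar fingers: negative dielectrophoresis gathers undisturbed cells along each band's weak-field midline. Outward flow would sweep them through the strong fields at successive edges.

Connect a pump, start at full amplitude, and allow several chamber volumes to pass. Look for cells arriving centrally, with none draining or building up. Step downward until survivors reach the rim, using brief, temperature-monitored runs. Map the lowest clearing voltage against flow rate, recording the geometry because speed falls with radius, and confirm by counting the effluent.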